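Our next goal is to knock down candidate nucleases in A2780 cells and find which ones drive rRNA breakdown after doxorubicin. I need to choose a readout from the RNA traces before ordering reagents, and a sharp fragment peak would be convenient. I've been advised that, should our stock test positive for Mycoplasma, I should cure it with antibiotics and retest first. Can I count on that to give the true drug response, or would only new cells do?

Yes, you can count on it, provided the cured cells retest negative. In doxorubicin-treated A2780, curing the infection removes the discrete bands and leaves the diffuse drug response, just as switching to never-infected cells does. Expect any convenient sharp peak from an infected stock to disappear. A screen built on it would be chasing a product of contamination.

Test the stock by Mycoplasma PCR with positive and negative controls. If it is positive, complete the antibiotic course, grow the cells without antibiotic and confirm a negative result. Replace them if they stay positive. Also test the cultures that supply RNA during the screen.

In the clean cells, try 1–10 µM doxorubicin for 24–72 hours beside untreated controls, and pick an exposure that gives clear smearing while leaving more than 5 ng/µL of RNA. Add up the abnormal area, including the smear, divide by the combined 28S and 18S areas, and normalize to each knockdown's untreated control. Rank your nucleases by how much their knockdown lowers that score.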